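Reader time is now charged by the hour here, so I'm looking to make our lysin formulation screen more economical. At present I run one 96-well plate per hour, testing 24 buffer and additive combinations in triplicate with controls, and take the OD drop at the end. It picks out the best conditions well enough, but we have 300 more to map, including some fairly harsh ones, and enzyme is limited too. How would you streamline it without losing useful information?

Incubate the plates outside the reader, since you only use the endpoint. Read each just after adding enzyme, move it to a shaking incubator with a lid on, and read again at about 15, 60 and 180 minutes. Each read takes roughly a minute, and the early one separates good conditions that would all have cleared by the end. The late one separates slow from inactive, because an unfavourable buffer or a low dose can delay lysis by an hour or more. Not every lysin lags that long, so drop it if it adds nothing on a first plate that includes harsh conditions. Staggered five minutes apart, several plates can share each booking.

Screen each condition once with enzyme and once without. That matched blank matters because harsh pH, detergents and salts can lyse cells or change turbidity themselves. With 40 conditions per plate and 16 wells for reference buffer controls, all 300 fit on eight plates. Use one cell batch, subtract each blank's drop and normalise to the plate's reference. Then retest the best 30 or so, plus any oddities, in triplicate.

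This uses less than half the enzyme of triplicates throughout, and half-area plates at 50 to 100 µL save more. Choose a dose that gives about half the maximum drop at 15 minutes in your reference buffer, and first check on your existing 24 conditions that the same winners emerge.

If the aim is storage stability, hold concentrated enzyme in 10 µL of each formulation, then dilute at least 20-fold into one standard assay buffer. That also helps when a harsh condition clears its own blank.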